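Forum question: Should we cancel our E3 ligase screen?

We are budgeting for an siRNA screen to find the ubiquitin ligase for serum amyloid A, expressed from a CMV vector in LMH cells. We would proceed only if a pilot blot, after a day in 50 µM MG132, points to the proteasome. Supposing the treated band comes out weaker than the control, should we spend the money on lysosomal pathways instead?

Best answer: Run RT-qPCR for the transgene on DNase-treated RNA from every pilot condition, including vehicle, before moving any money. In your system, that exposure cuts serum amyloid A mRNA and strips much of the protein from cells and medium alike. With less message being translated, even a true proteasome substrate can give a weaker band, so the blot cannot choose your pathway. If the mRNA is down, do a short pulse-chase, adding inhibitor after labelling and counting both cellular and secreted protein. Fund the ligase screen if inhibition slows the loss.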